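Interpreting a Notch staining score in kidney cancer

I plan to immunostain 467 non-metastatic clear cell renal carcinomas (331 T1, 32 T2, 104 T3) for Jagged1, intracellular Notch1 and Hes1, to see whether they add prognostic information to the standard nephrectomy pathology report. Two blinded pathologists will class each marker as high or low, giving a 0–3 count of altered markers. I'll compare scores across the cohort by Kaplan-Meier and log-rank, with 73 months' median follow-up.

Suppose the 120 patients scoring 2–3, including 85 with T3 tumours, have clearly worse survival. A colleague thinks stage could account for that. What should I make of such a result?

Kaplan-Meier curves and the log-rank test compare groups as they stand, including every way in which they differ besides the staining score. A marker that merely tracks tumour stage will therefore separate the curves even if it tells you nothing beyond the pathology report.

For stage to explain your result, it must both predict survival and be unevenly distributed between the score groups. Both conditions hold. T3 tumours have a substantially worse prognosis than T1 tumours, and they make up 85 of your 120 high scorers (71%) but only 19 of the 347 low scorers (about 5%). As a rough illustration, if T3 carried three times the death rate of lower stages and the score had no effect, the high scorers would still die at a little over twice the rate of the low scorers.

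Your colleague is right that stage could account for the whole difference. The result would show that high scores accompany advanced disease and poorer survival, but it would not establish added prognostic value.

To test that, compare scores within stage, using a stratified log-rank test. You would have 85 high against 19 low scorers in T3, and 35 against 328 in T1–T2, keeping T1 and T2 separate where numbers permit. Then fit a Cox model containing stage, grade, size and necrosis, as far as the number of deaths allows, and ask whether adding the score improves it, using a likelihood-ratio test and the bootstrap-corrected change in concordance.

If the association persists after adjustment and prediction improves, the score is worth validating in another cohort. If the hazard ratio falls towards one, it mostly restates what the pathologist already reports. With so few low-scoring T3 and high-scoring early tumours, expect wide confidence intervals, which may leave a modest independent effect unresolved.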